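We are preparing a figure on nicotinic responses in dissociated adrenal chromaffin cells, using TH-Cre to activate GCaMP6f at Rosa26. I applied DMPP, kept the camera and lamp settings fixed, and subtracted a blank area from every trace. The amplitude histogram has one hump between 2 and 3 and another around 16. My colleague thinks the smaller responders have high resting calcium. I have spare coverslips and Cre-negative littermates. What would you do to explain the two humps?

Two humps can arise from identical calcium responses when cells contain different amounts of indicator. TH-Cre can label unevenly even with a Rosa26 reporter, and GCaMP6f emits little at rest. Subtracting a blank area leaves each cell's own autofluorescence in the denominator:

Measured ratio = 1 + (R − 1) × G/(G + A).

Here R is the indicator's real fold change, G its resting fluorescence and A the autofluorescence. With a tenth of the baseline coming from GCaMP, a sixteenfold rise would read as 2.5. I would work in this order.

1. Return to the unnormalized traces and graph each peak ratio against its blank-subtracted baseline. This tells you the most, since your colleague's idea predicts bright small responders, while weak expression predicts faint ones.

2. Examine rise time, half-width, noise and bleaching. Ordinary kinetics in faint, noisy, fading cells favor low expression. If the baselines overlap or the kinetics differ, pursue physiology.

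3. Stain the spare coverslips for GFP and tyrosine hydroxylase to assess indicator levels and chromaffin identity independently.

4. Estimate A from the Cre-negative littermates' cells. You will need it for any ionomycin calibration too, because autofluorescence inflates F0/Fmax and can mimic high resting calcium.

5. If the small responders are faint, split the figure by baseline brightness. Show cell numbers, amplitudes and kinetics for high and low basal GCaMP fluorescence, described as consistent with differing expression. Avoid a combined mean or any claim of less calcium entry.

6. Before breeding more mice, inspect labeling in several animals. Sox10-Cre tends to label chromaffin cells much more completely and evenly. It also labels glia, so confirm cell identity if you move to slices.

The link between faintness and small ratios rests on little data, the autofluorescence account is untested, and the reason for patchy expression is unknown. Let your own plot and staining decide the wording.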